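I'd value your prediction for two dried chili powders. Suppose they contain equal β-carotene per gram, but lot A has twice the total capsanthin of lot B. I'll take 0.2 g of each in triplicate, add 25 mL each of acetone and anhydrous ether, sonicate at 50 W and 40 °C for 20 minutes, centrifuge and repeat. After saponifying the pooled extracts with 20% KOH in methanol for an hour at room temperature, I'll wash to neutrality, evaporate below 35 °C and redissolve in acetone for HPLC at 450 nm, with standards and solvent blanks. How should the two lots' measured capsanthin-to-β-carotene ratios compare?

Let's start with what this kind of method assumes. Solvent extraction followed by HPLC suits plant tissue whose pigments dissolve readily and run as free carotenoids. Dry, finely ground chili extracts well, and we have a large excess of solvent, twice over. Where red chili differs from something like carrot is that most of its capsanthin is esterified with fatty acids, so a direct injection would miss much of it. Our saponification deals with that, since an hour in strong methanolic KOH should free most of the pigment. Alkali can also destroy some capsanthin, especially with acetone around, but the base is in vast excess for both lots, so we expect similar fractional recoveries. Doubling the pigment won't exhaust anything.

Could sonicating at 40 °C decompose the carotenoids? They are sensitive to heat, but two 20-minute spells at this temperature are mild, and in dim light we might lose a few percent, as a rough estimate. More importantly, a loss of the same fraction in both lots cancels when we compare their ratios. To erase the difference, A would have to recover capsanthin only half as well as B, relative to β-carotene, and nothing here suggests that. The more practical concern is that ether boils near 35 °C, so we should use a condenser in a hood.

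We should therefore find that lot A's capsanthin-to-β-carotene ratio is about twice lot B's. The β-carotene peaks should be similar and A's capsanthin peak roughly doubled, even if the absolute contents read somewhat low.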